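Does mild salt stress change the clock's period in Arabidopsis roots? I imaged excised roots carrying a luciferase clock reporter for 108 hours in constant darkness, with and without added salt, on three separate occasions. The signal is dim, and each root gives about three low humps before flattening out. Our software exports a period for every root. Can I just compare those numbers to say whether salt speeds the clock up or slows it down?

Measure the period five ways, and test the salt effect separately with each before naming a direction. Use a damped cosine fit, y = A·exp(−kt)·cos(2πt/τ + φ), where τ is the period, and the mean spacing of peaks, troughs, upward mean-crossings and downward mean-crossings.

Fading humps can change shape, which moves these landmarks by different amounts. The same roots can therefore look significantly faster by one measure and significantly slower by another. Your exported number cannot reveal this, and more roots won't remove a bias they all share.

Drop spikes and the first 12 hours, subtract a centered 24-hour moving average, smooth over three hours, and give every method hours 24 to 96. For each, shuffle the salt labels 10,000 times within imaging runs to test the difference in means, then multiply the p-value by five.

Show all five differences without averaging them. Matching signs let you report a direction and range, even if some miss significance. An effect in just one is tentative. Significant effects of opposite sign leave the question unresolved. No estimator is established as best, so follow up with another reporter.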